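A biochemist would naturally assume that a mutant protein which repairs DNA normally in a tube is sound. Yet a mismatch repair mutant can pass at ordinary salt and falter at a slightly higher concentration that the normal protein tolerates, possibly because low salt steadies its weak contacts. Forgiving conditions can conceal a real difference.

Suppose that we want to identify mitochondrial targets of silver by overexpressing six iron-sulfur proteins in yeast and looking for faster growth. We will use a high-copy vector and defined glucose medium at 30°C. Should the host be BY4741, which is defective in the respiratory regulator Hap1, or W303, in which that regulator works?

W303 resembles the forgiving buffer. If its mitochondria have capacity to spare, extra copies of a true target may add nothing, and we would discard that candidate. The Hap1 defect, like the added salt, could narrow the margin enough for a difference to show.

With copper, ferredoxin overexpression protects BY4741, but not W303 or BY4741 with HAP1 restored. The evidence covers one protein and one metal, so favour BY4741 provisionally and pilot a likely target in both strains. Use a silver dose that clearly slows each empty-vector control, and run three independent experiments. Unlike salt, host defects do not lie on a single scale: losing antioxidant enzymes can erase or reverse copper rescue, so leave them intact. If W303 must be used, test partial loss-of-function alleles at a dose that barely inhibits the wild type.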